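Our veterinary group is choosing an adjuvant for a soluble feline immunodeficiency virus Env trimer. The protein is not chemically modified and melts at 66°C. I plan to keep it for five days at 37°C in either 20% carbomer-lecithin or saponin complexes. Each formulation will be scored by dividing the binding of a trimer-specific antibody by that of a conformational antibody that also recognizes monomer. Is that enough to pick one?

That score could make a ruined sample look intact. If both epitopes disappear together, their ratio stays steady until you are dividing background by background. Unfixed HIV Env can behave this way in carbomer-lecithin, losing all detectable binding within three days at 37°C despite good thermostability. In saponin complexes it keeps about half for a week. Your antigen may differ, so check it while planning for early, complete loss.

Sample both formulations and a saline control at 0, 2, 6, 12, 24, 48 and 72 hours, and again on day 5. Express each antibody separately as 100 × current response / untreated starting response, staying in the linear range. Dilute late samples as little as practical and include adjuvant blanks.

Run a native gel at every time. If you have an antibody to open forms, report its raw response, but do not take its silence as proof of integrity. Should both signals and the trimer band disappear, favor the other adjuvant or test cross-linked protein. Immunogenicity will still need its own test.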